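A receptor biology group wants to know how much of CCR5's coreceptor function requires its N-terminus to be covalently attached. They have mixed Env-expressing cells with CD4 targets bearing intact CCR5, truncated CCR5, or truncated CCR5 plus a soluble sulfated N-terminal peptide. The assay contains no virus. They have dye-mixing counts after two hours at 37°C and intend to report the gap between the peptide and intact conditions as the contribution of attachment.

A fused cell in a peptide well is the outcome of a race. Peptide binds Env quickly, the truncated receptor apparently engages over hours, and fusion follows only if Env is still active. In a simple model with engagement rate a and inactivation rate d, the fraction that completes assembly is a / (a + d). A low count can therefore reflect slow assembly even when the assembled parts work well, and the gap can overstate the need for attachment.

To separate these explanations, assembly needs time under conditions that arrest fusion and presumably spare Env. Progress is then roughly 1 − exp(−at), where t counts only time with peptide bound. Peptide must consequently be present for the entire hold, since late addition leaves t short however long the cells have waited. Cooling also lowers a, so the hold should be as warm as arrest permits. The procedure follows from these two requirements.

1. Determine the warmest nonfusing temperature separately for each receptor. Expect about 27°C for truncated CCR5 with peptide, which engages poorly at the 18°C appropriate for intact CCR5.
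2. Combine the cells and peptide together, starting at 200 μM, and hold each condition at its own temperature for two hours.
3. Give control wells saturating gp41 inhibitor immediately before warming. Essentially no dye should mix in them.
4. Warm to 37°C for two hours with peptide retained, and image.
5. Compute F = fused cells / (fused cells + unfused targets touching an effector). Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).
6. Increase the hold until rescue stops rising, and match coreceptor density, because a twofold mismatch can strongly affect assembly.

Only the shortfall remaining at that plateau is a candidate for function that requires attachment. Attachment may still speed assembly at body temperature, as this measurement gives capacity under favorable conditions. Inactivation is inferred, and the timing rests on a single wild-type Env, so check the benefit against direct-coculture and late-peptide wells.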